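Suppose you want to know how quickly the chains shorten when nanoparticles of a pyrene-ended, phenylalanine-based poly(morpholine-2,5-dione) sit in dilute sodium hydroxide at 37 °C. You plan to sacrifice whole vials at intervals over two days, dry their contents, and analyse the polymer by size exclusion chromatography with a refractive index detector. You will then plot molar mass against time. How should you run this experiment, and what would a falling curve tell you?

Go ahead with the chromatography, and read a fall in molar mass as chain cleavage, just as you normally would.

Some of you will remember that this polymer behaves oddly in a fluorimeter. Its dilute, stabilized particles in water start with a pyrene I_III/I_I ratio near 0.6, and hydrolysis pushes that ratio up when most people expect it to drop. With proteinase K, the ratio even peaks while plenty of scattering material remains. That matters whenever you infer degradation from the emission bands. But look at our detector. It responds to the concentration of material leaving a column that separates by size. Pyrene's band ratio never enters the calculation.

So the procedure is the ordinary one. First, prepare identical vials, in triplicate for each time, including time zero and a matching set without base. Second, hold them at 37 °C, and at each sampling time neutralize the base and freeze the vials promptly. Third, freeze-dry the entire contents, because collecting only a pellet would discard soluble fragments. Fourth, dissolve the residue in an eluent that suits both polymer and column, and filter it. Run any stabilizer and salts separately so that you can recognize their signals.

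Fifth, calibrate with narrow standards and inject every sample under the same conditions, keeping your baseline and integration rules fixed. Sixth, calculate the number-average and weight-average molar masses, and plot each as a fraction of its starting value. If the standards are a different polymer, call these apparent molar masses. Keep an eye on peak area too, since very small fragments can disappear among the solvent signals.

You need no fluorescence control for any of this. If the treated distributions move to later elution while the untreated ones stay put, conclude that the base is cutting the chains, and report the rate of molar mass loss.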